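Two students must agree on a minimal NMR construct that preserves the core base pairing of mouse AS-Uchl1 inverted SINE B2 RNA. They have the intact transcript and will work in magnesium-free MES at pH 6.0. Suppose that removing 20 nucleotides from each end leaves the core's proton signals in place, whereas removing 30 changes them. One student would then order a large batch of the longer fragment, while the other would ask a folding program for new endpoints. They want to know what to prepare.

Question 1. Does the failed fragment set the minimum length?

It does not. In this RNA without magnesium, native pairing is lost after a 30-nucleotide cut at each end but returns with further 3′ trimming. The first student would miss a core nearly 40 nucleotides shorter. They should continue, varying one end at a time in both directions.

Question 2. How should they judge each candidate, including the program's?

They should overlay its imino proton spectrum, which reports base pairs, on the intact RNA's at identical buffer, temperature and concentration. A candidate passes when core peaks persist and no others appear. Dilution tests whether a mismatch comes from dimers. Predictions can suggest endpoints, but they misrepresent a hairpin in this RNA.

Question 3. How do they fix the final boundary?

They should scan between passing and failing neighbours in single-nucleotide steps, because removing just one extra 3′ nucleotide from this core produces non-native signals. They should then compare imino NOESY spectra, which trace neighbouring pairs, and scale up the shortest candidate that reproduces the parent's core connections.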